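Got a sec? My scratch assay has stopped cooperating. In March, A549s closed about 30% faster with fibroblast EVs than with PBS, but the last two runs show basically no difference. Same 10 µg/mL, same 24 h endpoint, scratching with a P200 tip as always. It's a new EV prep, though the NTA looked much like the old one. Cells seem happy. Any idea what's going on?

My best bet is that the new EV prep is less active, since that's the one thing you know has changed. NTA gives you size and number but says nothing about potency. Fibroblasts at a later passage, or conditioned at a different confluence, can make similar-looking vesicles with different cargo. If the culture records differ, remake the prep from early-passage cells under the March conditions, and freeze single-use aliquots at −80 °C.

You may also be adding fewer vesicles, because extra serum protein in a prep inflates its protein reading. Compare particles per µg for the two batches using the numbers you already have. If the new ratio is lower, match the March particle dose, or clean up the prep by size exclusion.

The other possibility is that your controls are closing faster and hiding the effect, so compare the PBS images with those from March. If they're now nearly closed at 24 h, read earlier and drop to 0.5 to 1% EV-depleted serum. A new serum lot could cause that shift.

To separate these, run one plate with PBS, the new prep at 10 and 30 µg/mL, any remaining March prep, and 10% FBS as a positive control. Use triplicate wells, wash off the debris after scratching, and image the same marked positions at 0, 12 and 24 h. Measure the area closed against each well's own starting image, since P200 scratches vary enough to blur a 30% effect.

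If the old prep works and the new one doesn't, it's the batch, and rescue at the higher dose suggests it's simply weaker. If even FBS fails to beat PBS, thaw fresh A549s and test for mycoplasma, which healthy-looking cultures can carry. With no March material left, a working FBS control alongside inactive EVs is reason enough to make a new prep.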